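An aphid's needle-like mouthparts can end inside a single leaf cell, and freezing them there reveals where it was feeding. Yet I read that pouring liquid nitrogen directly on the insect tends to sweep it away, mouthparts included. When a procedure overpowers a weak grip, the structure of interest can leave with whatever comes loose.

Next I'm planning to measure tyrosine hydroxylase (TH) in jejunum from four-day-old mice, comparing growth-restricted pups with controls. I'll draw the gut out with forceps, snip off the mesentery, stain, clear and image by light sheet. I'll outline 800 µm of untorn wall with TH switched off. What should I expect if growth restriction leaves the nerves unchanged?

My procedure also puts force on something whose outside may be weakly held. Dissection and washing are my nitrogen stream, outer muscle is my aphid, and the myenteric plexus goes with it. Peeled wall will give less total TH, so unequal damage could imitate nerve loss. The difference is that a missing aphid is obvious, whereas peeled gut can look normal, and nearly so under the microscope.

I therefore need 3D surface reconstructions of both channels before choosing any region. With group labels concealed, I'll inspect every face for exposed submucosa and retain only wall where both myenteric and submucosal plexuses are whole. Switching TH off could also leave brilliant mesenteric axon bundles in my outline, pushing the mean upwards. I'll switch it on and remove them along their paths into the wall.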